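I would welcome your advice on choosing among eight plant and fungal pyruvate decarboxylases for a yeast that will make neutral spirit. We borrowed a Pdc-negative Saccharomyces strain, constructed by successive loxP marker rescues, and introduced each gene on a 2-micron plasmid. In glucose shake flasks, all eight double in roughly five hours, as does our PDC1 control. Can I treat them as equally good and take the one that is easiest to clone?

Growth reflects an enzyme's capacity only while that enzyme is what limits the cell. Five hours is slow for yeast on glucose, so your host may be holding back everything, including PDC1.

Run its wild-type parent beside the empty-vector and PDC1 transformants in your assay medium. Take each exponential slope of ln(OD) versus time, then divide the PDC1 slope by the parent's. Plasmids cost some growth, but a value near one third, with your eight-way tie, points to the background.

Given the strain's history, I would begin rebuilding meanwhile. Marker recycling can rearrange chromosomes, though that remains a guess for your strain. Using Cas9 in your healthy production yeast, remove PDC5 and PDC6, plus ARO10 because aromatic alcohols matter in spirit. Leave THI3 intact, remove PDC1 last, maintain the cells on ethanol and glycerol, and cure the guide plasmids.

Recheck the controls and compare all eight again, assaying extracts if they still tie. Measure ethanol and fusel alcohols before deciding, because the fastest grower may not make the cleanest spirit.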